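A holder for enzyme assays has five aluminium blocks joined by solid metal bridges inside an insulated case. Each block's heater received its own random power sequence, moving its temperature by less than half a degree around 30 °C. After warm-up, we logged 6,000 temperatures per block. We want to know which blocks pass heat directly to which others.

Conducted heat flow equals a conductance times a temperature difference. For block i with heat capacity C_i,

C_i dT_i/dt = Σ_j G_ij(T_j − T_i) − L_i(T_i − T_room) + P_i,

where G and L are conductances and P is heater power. Across half a degree, these coefficients are effectively constant. Sampled temperature deviations therefore follow a linear stochastic model, x(t) = Σ_m A_m x(t−m) + e(t).

At sampling rate fs, Fourier transformation gives A(f)X(f) = E(f), with A(f) = I − Σ_m A_m exp(−2πifm/fs). Normalising each source's column yields partial directed coherence from j to i: |A_ij(f)|²/Σ_k|A_kj(f)|².

Had some couplings been nonlinear, this measure could have returned widespread false links that survive surrogate testing, calling for a nonlinear cross-check. Conduction over this narrow range supplies no such coupling, so the ordinary analysis applies.

Choose the order by the Bayesian information criterion, fit the coefficients, and test every link against 100 or more phase-randomised surrogates. Experience with these measures is mixed, so confirm that the calculation recovers a simulated holder with known bridges.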